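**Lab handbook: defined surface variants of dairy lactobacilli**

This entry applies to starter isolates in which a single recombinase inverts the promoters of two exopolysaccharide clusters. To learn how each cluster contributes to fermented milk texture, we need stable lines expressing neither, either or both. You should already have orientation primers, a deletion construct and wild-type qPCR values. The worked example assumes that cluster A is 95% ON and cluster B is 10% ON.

Derive the panel from one deletant by restoring switching briefly and then stopping it again. Direct screening is inefficient because deletion preserves the starting skew. Assuming independence, B-only cells occur at 0.05 × 0.10 = 0.005, requiring about 600 independent deletants for a 95% chance of recovery.

1. **Verify one markerless recombinase deletant.** Any orientation will serve, because it will be reshuffled.
2. **Place the recombinase behind an active promoter on a plasmid that replicates in your isolate.** Avoid integrating vectors, since the gene must leave later.
3. **Transform and maintain selection.** This is the key step, as plasmid-borne enzyme can erase the native preference and make rare states accessible.
4. **Run orientation PCR beside parent and wild type.** Require clear representation of both directions at each switch, passaging further or changing expression as needed. Loss of bias is known from only one Bacteroides recombinase and may not carry over.
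5. **Grow several cultures without antibiotic, plate and patch.** Sensitive colonies should have lost the plasmid and stopped switching. Add transfers if they are scarce, since curing rates vary.
6. **Genotype n = ln(0.05)/ln(1 − p) cured clones at both switches.** Frequencies may remain uneven, so estimate the rarest, p, from qPCR or a first batch. At 5%, pick about 60.
7. **Restreak and bank several independent isolates per state.** Replicates help expose incidental mutations.
8. **Confirm loss of plasmid and gene by PCR, and retype after passage.** Another recombinase acting on these sites would defeat the procedure.
9. **Sequence each switch and measure both transcripts in every state.** Extra inverted repeats may lower transcription, and one cluster may affect the other.
10. **Check settling before matching inocula.** Aggregation makes optical density misleading.

If the plasmid persists or a state never turns up, build that state by allelic exchange.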